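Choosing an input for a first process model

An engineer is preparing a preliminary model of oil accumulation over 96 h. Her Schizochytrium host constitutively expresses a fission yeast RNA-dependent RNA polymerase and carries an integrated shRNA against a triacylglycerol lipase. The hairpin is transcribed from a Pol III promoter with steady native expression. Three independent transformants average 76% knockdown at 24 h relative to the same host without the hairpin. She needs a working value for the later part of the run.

Use the measured 76% as the working value throughout. If enzyme capacity is assumed to follow transcript abundance, set it to 1 − 0.76 = 0.24 of the control's capacity at each time, and use the spread among transformants in the ordinary sensitivity analysis.

Carrying an early value forward would be unwise in standard Schizochytrium. There, hairpin silencing wears off during cultivation even though the promoter's native transcript remains level, possibly because the cells have no RNA-dependent RNA polymerase (RdRP) to amplify it. A forecast for such a strain starts about 20 points lower at 96 h, an allowance borrowed from the approximate benefit of adding an RdRP.

The engineer's host already expresses that enzyme, which stabilises silencing. Applying the allowance would remove a benefit that her strain possesses and would tend to exaggerate late oil breakdown. She can proceed with a constant input and list it among the model's assumptions. Since experience with RdRP strains is limited, target mRNA from the first 96 h harvest will provide a useful routine check.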